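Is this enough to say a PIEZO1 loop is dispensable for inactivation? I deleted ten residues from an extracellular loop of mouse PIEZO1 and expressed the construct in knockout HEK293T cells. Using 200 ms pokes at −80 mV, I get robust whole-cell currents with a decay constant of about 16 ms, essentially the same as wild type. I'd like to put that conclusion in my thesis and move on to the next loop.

Not yet. So far you can write that poke-evoked decay was not detectably changed. A poke sets displacement, and force then drains away as the cell relaxes. Your time constant probably blends inactivation with deactivation, so even a severe defect could leave it intact.

Run the deletion alongside wild type by cell-attached pressure clamp (high-potassium bath, −60 mV). Give 500 ms suction pulses, increasing by 5 mmHg to around −80 mmHg, with a one-second +5 mmHg prepulse and time to recover. At three nearly saturating levels, usually −50 to −60 mmHg, calculate peak over end-of-pulse current and average the values. Wild type is typically around 5, and a drop towards 2 indicates impairment.

Then test availability, since patches also adapt. Divide the −60 mmHg peak obtained straight after 500 ms at −20 mmHg by the unconditioned peak. Normal channels lose roughly half, whereas poorly inactivating ones lose little.

Only matching results on both tests support your claim. Labs don't all find the same gap between assays, so check it yourself, and start with suction for your next loop.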